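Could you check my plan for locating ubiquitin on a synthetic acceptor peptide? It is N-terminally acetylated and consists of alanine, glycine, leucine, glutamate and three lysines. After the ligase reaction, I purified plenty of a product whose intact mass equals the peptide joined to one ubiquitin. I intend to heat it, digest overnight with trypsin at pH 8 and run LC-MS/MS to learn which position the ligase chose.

Your plan is sound. Heat and overnight digestion become a concern when ubiquitin is attached through cysteine, serine or threonine, especially if material is scarce, because those bonds can hydrolyse. Your acceptor contains none of these residues, and its N terminus is blocked. The link must be a lysine isopeptide, so survival standards and acidic digestion would add nothing.

Heat the product, let it cool, and digest overnight at 37 °C in 50 mM ammonium bicarbonate. Treat some unreacted peptide the same way. Acidify, desalt and acquire your usual spectra.

Put the acceptor and ubiquitin in the search database, specify the acetyl group, and allow a variable 114.0429 Da on lysine. Permit missed cleavages, as the modified lysine will usually resist trypsin. For a fragment of unmodified mass M, look at m/z = (M + 114.0429 + 1.00728z)/z.

Assign a position when the precursor is accurate, the fragment ions separate the candidate lysines, and the unreacted control lacks the signal. Check all three, since your product may be a mixture of positional isomers.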